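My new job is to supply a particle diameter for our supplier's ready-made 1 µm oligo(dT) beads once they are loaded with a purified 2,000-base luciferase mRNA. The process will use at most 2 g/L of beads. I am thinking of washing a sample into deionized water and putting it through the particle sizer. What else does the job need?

I can't take water for granted. Lab-coupled oligo(dT)25 MyOne beads with purified RNA of around 900 bases clump in it within minutes, yet remain single in stirred high-salt SDS lysis/binding buffer. My coating and transcript differ, so I need to test both liquids.

I'll wash one portion into water and another into our process buffer, thoroughly enough that residual detergent can't mask anything. Both will be at 2 g/L, with the same probe sonication (1 minute at 52.3 kW/m³ in 0.4 L) and the same stirring. I'll use spare material, since the RNA might suffer. Then I'll size each straight away and after 5 and 20 minutes, diluting in the matching liquid and comparing with 1 µm. That tells me whether they clump, though not why.

Clumps in water alone will mean sizing in buffer. Clumps in buffer will mean tracking size through each run. If both stay single, I'll use water within the concentration and time tested, sonicating before each measurement and after storage.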